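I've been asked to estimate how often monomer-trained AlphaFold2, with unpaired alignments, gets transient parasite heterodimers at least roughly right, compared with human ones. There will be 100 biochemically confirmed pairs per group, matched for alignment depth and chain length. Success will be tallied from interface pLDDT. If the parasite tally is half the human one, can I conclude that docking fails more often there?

Poorer sequence coverage for the parasite is the obvious objection, but matching alignment depth deals with it.

My real difficulty is that I'd be counting self-reported successes. When a method is sure of its best answers but hesitant about both fair and bad ones, such a count mostly tracks excellence. If the parasite models tend to be fair and the human ones excellent, I could report a gap in failure rate that doesn't exist. So the tally alone wouldn't justify the conclusion, and pTM would be unlikely to rescue it.

Interface energy can distinguish near-native poses from wrong ones better than those confidence scores, probably because wrong partners often only graze each other. I'll put both groups through identical Rosetta FastRelax runs, with backbone and side chains held to their starting coordinates and no ramping. Then I'll recount by InterfaceAnalyzer's REF15 cross-interface energy, starting from a cutoff of −16 Rosetta units. Reports from other groups conflict, and energy varies with interface size, so I'll validate the score and cutoff on solved complexes resembling each set before comparing the tallies.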